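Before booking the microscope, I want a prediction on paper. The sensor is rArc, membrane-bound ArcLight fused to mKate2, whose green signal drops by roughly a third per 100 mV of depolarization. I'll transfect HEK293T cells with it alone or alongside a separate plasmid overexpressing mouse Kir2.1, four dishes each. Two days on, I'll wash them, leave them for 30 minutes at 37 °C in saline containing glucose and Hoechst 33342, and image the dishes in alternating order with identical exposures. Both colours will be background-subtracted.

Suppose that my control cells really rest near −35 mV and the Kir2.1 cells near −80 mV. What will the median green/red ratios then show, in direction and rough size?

ArcLight dims with depolarization, so the more negative Kir2.1 cells should be brighter in green, while mKate2 reports the amount of sensor. A 45 mV difference at a third per 100 mV gives roughly 15%. The response curve isn't perfectly linear, and any sensor retained inside the cell will dilute the change somewhat.

Could abundant Kir2.1 protein shift the ratio just by sharing the membrane? Lower sensor expression would cancel, because both colours are on one molecule. The channel would have to alter one colour selectively, by something approaching 15%, to rival the voltage effect. It has no visible chromophore to accept energy and no evident reason to bind the sensor, so that is unlikely. Hoechst, the saline incubation and the exposures are common to both groups, and alternating dishes spreads any drift evenly.

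I predict that the median green/red ratio will be roughly 15% higher with Kir2.1, or about 1.1 to 1.2 with the controls set to 1.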